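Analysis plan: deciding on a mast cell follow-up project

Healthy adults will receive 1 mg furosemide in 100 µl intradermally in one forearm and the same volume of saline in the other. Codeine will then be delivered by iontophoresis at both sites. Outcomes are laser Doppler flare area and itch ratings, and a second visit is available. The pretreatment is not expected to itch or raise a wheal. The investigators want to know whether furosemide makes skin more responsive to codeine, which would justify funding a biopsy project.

The conventional analysis compares the two arms after codeine and calls any excess sensitisation. That credits codeine with flare the pretreatment may have caused. Even without symptoms, the saline injection can produce around 3 cm², and this furosemide dose can add another 3–4 cm².

We will therefore use the second visit for both injections without codeine, keeping scan times identical. Imaging will cover about 25 cm², starting before injection and repeating each minute for ten minutes and throughout the challenge period. Flare will be the contiguous area around the injection exceeding that site's baseline pixel mean by more than two standard deviations.

For each participant and time, we will calculate:

Interaction = (furosemide with codeine − saline with codeine) − (furosemide alone − saline alone).

The funding recommendation will rest on this estimate and its confidence interval, with itch analysed separately. If the two bracketed differences are similar, sensitisation has not been shown. Even a positive interaction needs caution, since overlapping areas need not add linearly. Because other groups' findings are mixed, we will use our own unchallenged sites to establish the background.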